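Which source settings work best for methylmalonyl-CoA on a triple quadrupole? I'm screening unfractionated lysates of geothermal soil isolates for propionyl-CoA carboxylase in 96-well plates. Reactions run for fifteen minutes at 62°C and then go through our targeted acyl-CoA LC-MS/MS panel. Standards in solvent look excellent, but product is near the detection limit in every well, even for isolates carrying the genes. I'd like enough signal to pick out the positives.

Before tuning anything, add free methylmalonate to what you measure. Hot lysate can cleave methylmalonyl-CoA almost as soon as it forms. An acyl-CoA panel is as blind to the liberated acid as a detector set at 260 nm, and standards in solvent tell you nothing about survival in lysate. Succinate is an unreliable substitute, since cleavage can precede the mutase step.

Rerun a few isolates with 40 mM NaH¹³CO₃, quenching cold at 0, 5 and 10 minutes. Include wells lacking ATP and wells lacking propionyl-CoA. Using an organic acid separation in negative mode, monitor the deprotonated acid at m/z 117 and its labeled form at 118. Succinate has the same mass, so confirm with standards that the two separate. Correct 118 for natural abundance using unlabeled methylmalonate. Call an isolate positive when the label accumulates only in complete reactions, but don't rank rates from uncalibrated signals.

How widespread this loss is remains uncertain, so also incubate your thioester standard in lysate at 62°C. If it survives, look for another cause. If it disappears and no methylmalonate forms, monitor later metabolites.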